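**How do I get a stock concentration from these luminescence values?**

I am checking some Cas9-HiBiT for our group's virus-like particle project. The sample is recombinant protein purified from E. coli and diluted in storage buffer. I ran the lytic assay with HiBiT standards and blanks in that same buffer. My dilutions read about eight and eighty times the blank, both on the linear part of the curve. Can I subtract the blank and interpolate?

Your counts come from tagged protein complementing LgBiT, on top of a little reagent background. When a well contains MMLV/VSV-G particles, those can add signal of their own, and you need matched untagged particles to account for it. Your wells contain purified bacterial protein in buffer, so that source is absent and your blank matches the sample.

So yes, go ahead. Subtract the buffer reading from samples and standards, interpolate, and multiply by each dilution factor. Check that the two estimates agree, then report their mean.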